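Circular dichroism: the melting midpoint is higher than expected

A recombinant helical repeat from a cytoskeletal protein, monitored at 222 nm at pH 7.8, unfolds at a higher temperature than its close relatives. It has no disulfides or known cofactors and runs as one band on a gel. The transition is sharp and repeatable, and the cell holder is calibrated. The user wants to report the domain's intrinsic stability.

Surface histidines and carboxylates may have collected metal during purification, stabilizing the fold. Clean gels and sharp curves cannot exclude this. Keep half the sample untreated. Gently mix the remainder, the buffer and any ligand separately with pH-equilibrated Chelex, about 50 mg per mL, for an hour. Remove the resin, match pH and concentration, and melt both halves in triplicate. If Tm(untreated) − Tm(treated) clearly exceeds scatter, check that 1 mM EDTA reproduces the drop and metal add-back reverses it. Then report the treated midpoint, stating the treatment.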